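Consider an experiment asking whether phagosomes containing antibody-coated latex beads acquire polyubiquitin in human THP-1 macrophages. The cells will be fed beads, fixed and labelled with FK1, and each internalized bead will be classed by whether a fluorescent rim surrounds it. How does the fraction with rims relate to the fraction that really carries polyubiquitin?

A rim is visible only when it stands out from the neighbouring cytosol. Let B be the local background and S the extra light from a coat. The rim measures B + S, and is recognized when S clearly exceeds the fluctuations in B. A missing rim can therefore mean either little coat or too much background.

Ignoring false positives, observed fraction = coated fraction × probability of seeing a coat. A low count is thus uninterpretable until a positive control shows that coats are detectable.

Whether background hides coats on bead phagosomes has never been tested, and laboratories have had differing results with Legionella vacuoles. So infect these macrophages with wild-type or dotA Legionella for 1–2 hours, as positive and negative controls. Image them beside the beads and a secondary-only sample, with equal, unsaturated exposures.

If FK1-dependent background conceals the positive, removing cytosol should lower B, which makes compartments isolated from a postnuclear supernatant worth trying, with controls processed identically. If intact wild-type vacuoles have clear rims and dotA vacuoles almost none, score the beads in intact cells.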